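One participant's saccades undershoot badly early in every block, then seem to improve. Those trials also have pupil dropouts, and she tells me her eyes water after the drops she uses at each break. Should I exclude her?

Not yet. Tears are probably disrupting pupil and corneal reflection tracking, producing false undershoots that fade as her eyes clear. Blurred vision could contribute too. Check the raw traces: real undershoots are usually followed by corrective saccades onto the target, whereas tracking errors leave even steady fixation misplaced or jumpy.

Drop the affected trials using a data quality rule applied to everyone, and keep her if enough remain. Exclude her if you calibrated while her eyes were wet and can't correct it, or if early-block adaptation is your measure, since this recovery mimics learning.

Ask what the drops are, because some affect pupil size or focus. Next time, let her use them at the start of the break, wait five to ten minutes, then recalibrate and validate.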